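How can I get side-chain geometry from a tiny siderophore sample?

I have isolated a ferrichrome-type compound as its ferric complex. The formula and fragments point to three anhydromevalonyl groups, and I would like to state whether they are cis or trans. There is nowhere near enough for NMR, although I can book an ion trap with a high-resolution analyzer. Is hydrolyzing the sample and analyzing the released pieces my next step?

Best answer: You can probably skip hydrolysis. Run MS/MS on the desferri form, whose fragmentation reveals a difference that bound iron largely hides.

Test the preparation on a little of your solution. Give it half an hour at 60 °C with excess 8-hydroxyquinoline, extract with chloroform five times, and clean up the aqueous layer on C18. In positive electrospray, pick the [M+H]⁺ lying 52.91 Da below the protonated complex. Start around 35% normalized collision energy and check neighboring energies too.

Then subtract each fragment mass from the precursor mass, which reduces calibration error. Trans gives many fragments, including an intense loss of 130.074, meaning that internal hydroxyornithine has departed without any of the acyl groups. Cis gives little besides consecutive acyl losses of 112.052. Don't call trans from a nominal 130 alone, because cis has a minor acyl-plus-water loss of 130.063. Ask for about 100,000 resolving power.

Say that your assignment comes from MS/MS. Support is still slim, and mixed geometries and other siderophore families are untested, so compare anything borderline with standards.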